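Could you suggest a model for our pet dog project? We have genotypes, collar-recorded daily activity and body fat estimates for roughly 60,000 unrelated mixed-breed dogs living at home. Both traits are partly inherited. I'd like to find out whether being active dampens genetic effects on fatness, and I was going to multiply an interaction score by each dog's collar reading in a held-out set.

Use a polygenic score for activity in that product. If fatness modifies genetic effects on activity, collar readings already contain a genotype-by-fatness term, creating a backwards signal that robust standard errors cannot remove.

Train additive and interaction scores for fatness, plus an additive activity score. In held-out dogs, verify that the last predicts activity, then test the product in:

fat ~ S_add + measured activity + S_int + S_int×S_activity + covariates

Retrain with the traits exchanged and correct for both tests. Expect reduced power, and infer a direction only if the nonsignificant test was reasonably powered.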